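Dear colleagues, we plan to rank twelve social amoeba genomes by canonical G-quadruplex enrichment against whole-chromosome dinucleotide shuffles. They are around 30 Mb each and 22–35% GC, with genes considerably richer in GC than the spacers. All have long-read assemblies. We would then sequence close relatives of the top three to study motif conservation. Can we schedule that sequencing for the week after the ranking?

Thank you for the outline. Your booking depends on a ranking that compares internally varied samples with thoroughly mixed references. When a side characteristic feeds a score, whichever samples have most of it drift to the top. Listeners judging pitch glides do this, calling high tones "rising" even when they fall, which is why good tests match the pitch range.

For you, that characteristic is the concentration of guanine into particular regions. These generate disproportionate numbers of chance motifs, and chromosome-wide mixing abolishes them. You could spend the budget on the three most uneven genomes.

In low-GC bacteria, G-rich patches of about a kilobase or more explain many apparent excesses, and a local null removes most calls. We can only suspect this in amoebae, so please allow time to find out. Add about 1,000 randomizations per genome, preserving dinucleotides within 1-kb windows, and repeat with 200-bp windows, since your patches may be shorter. Compare rankings using log2((observed + 0.5)/(null mean + 0.5)), and book sequencing once you know which species remain enriched against the local null.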